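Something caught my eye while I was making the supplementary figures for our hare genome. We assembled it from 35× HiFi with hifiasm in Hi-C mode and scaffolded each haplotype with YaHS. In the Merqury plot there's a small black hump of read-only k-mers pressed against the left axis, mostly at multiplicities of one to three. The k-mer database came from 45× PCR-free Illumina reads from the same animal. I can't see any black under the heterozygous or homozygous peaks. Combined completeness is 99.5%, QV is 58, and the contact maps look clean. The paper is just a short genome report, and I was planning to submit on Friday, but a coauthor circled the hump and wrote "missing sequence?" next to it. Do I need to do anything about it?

No, the assembly needs no further work, and you can submit on Friday. That hump is the normal signature of sequencing errors in the Illumina reads. Each miscalled base creates k-mers that appear only once or a few times and don't exist in the genome, so a good assembly leaves them out.

Sequence that was really missing would have been read at about the same depth as the rest of the genome. It would show up as black under the heterozygous or homozygous peak, where you see none. Your 99.5% completeness agrees, and since Merqury excludes low-multiplicity k-mers from that calculation, the hump doesn't account for the remaining 0.5%. A QV of 58, or roughly one error per 630 kb, is also excellent.

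I'd leave the plot as it is and add a sentence to the legend so that a reviewer doesn't ask the same thing: "Read-only k-mers at low multiplicity (black) reflect sequencing errors in the Illumina reads and are expected to be absent from the assembly."

For your coauthor, you could write: "Those are Illumina error k-mers, mostly seen one to three times in 45× data. Missing sequence would appear under the main peaks, and there's none visible. I've clarified the legend."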